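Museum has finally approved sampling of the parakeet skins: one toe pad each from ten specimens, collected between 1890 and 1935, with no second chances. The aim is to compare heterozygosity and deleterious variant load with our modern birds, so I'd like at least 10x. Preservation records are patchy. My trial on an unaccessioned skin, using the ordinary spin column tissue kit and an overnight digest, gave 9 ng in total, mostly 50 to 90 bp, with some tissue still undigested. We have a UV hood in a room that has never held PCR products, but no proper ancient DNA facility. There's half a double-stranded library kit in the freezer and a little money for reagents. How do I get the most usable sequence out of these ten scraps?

Switch to an ancient DNA extraction and single-stranded libraries, since ordinary columns lose short fragments. Rehearse on the unaccessioned skin first.

- Your hood should suffice with bleach, dedicated reagents and blanks. Amplify elsewhere.
- Start with half of each pad. Rinse, mince and digest with proteinase K and about 40 mM DTT at 56°C, adding enzyme until dissolved.
- Purify on MinElute columns with Dabney binding buffer, eluting twice into low-bind tubes.
- Spend the money on Santa Cruz Reaction libraries, keeping your kit as a fallback. Make several per bird, dual indexed, with cycle numbers set by qPCR.
- Sequence shallowly to check whether endogenous content and complexity allow 10x.

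Damage inflates both heterozygosity and load, so use USER treatment or transversions only, and downsample modern birds to match.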